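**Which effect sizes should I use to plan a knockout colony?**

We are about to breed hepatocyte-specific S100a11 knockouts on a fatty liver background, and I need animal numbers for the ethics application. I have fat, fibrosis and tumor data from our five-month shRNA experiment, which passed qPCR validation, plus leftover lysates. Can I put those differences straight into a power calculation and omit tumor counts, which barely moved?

**Best answer**

A calculation from those differences could give you too few mice for fibrosis and discard a real tumor endpoint. Long-term S100A11 shRNA can partly deplete liver S100A10 protein, unseen by qPCR or quick culture tests, and your knockout may not share that loss. Lower S100A10 means less fibrosis but more tumors in fatty liver, potentially boosting one apparent benefit while erasing another.

First, probe your treated and control lysates for each protein with paralog-specific antibodies. Compare normalized treated-to-control ratios with the matching mRNA ratios.

If S100A10 is reduced, run a similarly deep knockdown of S100A10 alone on your background. Findings on steatosis point both ways across labs, so you need this group to see which way your fat estimate may be biased. Take effect sizes from S100A11 knockdown with S100A10 restored, because subtraction assumes additivity. Meanwhile, budget cautiously, since halving an effect roughly quadruples the animals needed. Keep both tumor number and volume.

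The depletion is thinly documented and may not occur everywhere, so blot the first knockout livers too.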